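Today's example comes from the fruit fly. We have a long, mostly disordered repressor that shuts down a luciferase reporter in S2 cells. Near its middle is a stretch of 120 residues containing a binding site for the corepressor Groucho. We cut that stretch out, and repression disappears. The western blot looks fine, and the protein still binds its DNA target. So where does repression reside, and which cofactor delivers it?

Many of you want to say, "In that stretch, through Groucho." All you can say yet is that the mutant doesn't repress. Imagine that the real repression element sits just beside our cut, with every residue present, but can't work in its new surroundings. You would get the same blot and the same DNA binding, however often you repeated them. Perhaps its shape changed, though that's unproven. The protein could also be in the wrong place. We don't know how often these things happen, so we check.

First, pick one isoform and whittle it down from either end, keeping each piece tethered to the promoter, until you have the shortest one that represses. If it lacks our stretch, the stretch isn't essential.

Next, walk through the stretch and both sides of it, removing 10 to 25 residues at a time and skipping nothing. Split any window that loses repression.

For each construct, take mutant minus empty vector, and divide by wild type minus empty vector, from the same experiment. Use your replicates to tell a little from none, and tag the short pieces, because your antibody may miss them.

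Now lay the two series side by side. A dead window inside supports your first guess. Is the only dead window next door, in a piece that represses alone? Then the activity belongs next door. With no dead windows, use fragments to explore redundancy, spacing and folding.

Then refill each essential window with equally long scrambled or unrelated sequence. If repression returns, you've probably found a spacer. Otherwise, sequence probably matters. Ask again for every other activity, because the answer can change.

Only now do we discuss Groucho. Does its site match the map? Break several different contacts, ideally verifying lost binding in these cells. Continued repression argues against Groucho, although it names no substitute.

Believe your map when the required window falls within the shortest working piece, the replacements are done, and the pieces keep their original specificity. And inside a compact fold, change surface residues instead, since almost any cut may wreck it.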